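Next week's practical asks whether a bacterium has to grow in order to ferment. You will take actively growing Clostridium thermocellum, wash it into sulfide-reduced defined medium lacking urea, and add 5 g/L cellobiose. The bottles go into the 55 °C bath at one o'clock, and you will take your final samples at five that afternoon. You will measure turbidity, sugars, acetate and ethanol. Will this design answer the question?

It will. Recall when withholding nitrogen misleads us. After about a day, these cells stop fermenting although roughly half their cellobiose remains. Someone who follows them for several days can mistake that response to starvation for the limit of what a non-growing cell can do.

Now look at our timetable. From one o'clock to five is four hours, so every sample falls in the early period, when growth has stopped and fermentation continues. Leaving out urea also lets us keep the usual cysteine and sulfide, which hold the medium reduced.

Keep oxygen out while you wash. Prepare a complete-medium bottle to show that your cells can grow, and a sugar-free bottle to show how much product comes from material they carried in. Read the OD at each sampling. When you calculate sugar fermented, take half the moles of glucose released away from the moles of cellobiose consumed.

A steady OD, with products rising above the sugar-free control, shows fermentation without growth. Make up the medium without urea and run the practical as written.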